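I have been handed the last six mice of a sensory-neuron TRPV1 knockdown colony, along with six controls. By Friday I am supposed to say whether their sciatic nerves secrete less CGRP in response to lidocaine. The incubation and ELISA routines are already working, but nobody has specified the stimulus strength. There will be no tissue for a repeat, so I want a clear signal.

Most people would reach for 30 mM to be safe. That would shrink my control response and recruit channel-independent release, partly from internal calcium stores, making even full knockouts resemble controls. At 10 mM, losing TRPV1 or TRPA1 removes over 90% of release, so a knockdown has room to show.

I will therefore spend every nerve on 10 mM, with one five-minute exposure each, subtract the preceding baseline, and compare groups by Mann–Whitney test. I cannot claim that this concentration is optimal, but it does report the channels.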